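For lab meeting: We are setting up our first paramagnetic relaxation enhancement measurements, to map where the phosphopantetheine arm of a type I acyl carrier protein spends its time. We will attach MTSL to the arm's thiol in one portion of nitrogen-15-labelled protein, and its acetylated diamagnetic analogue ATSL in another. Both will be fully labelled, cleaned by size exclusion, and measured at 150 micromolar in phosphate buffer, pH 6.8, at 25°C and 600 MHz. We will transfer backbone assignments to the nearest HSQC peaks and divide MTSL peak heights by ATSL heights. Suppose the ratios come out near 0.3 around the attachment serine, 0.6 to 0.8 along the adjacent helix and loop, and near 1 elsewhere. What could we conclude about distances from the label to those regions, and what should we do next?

It is tempting to say that the label sits near the serine and visits the adjacent helix and loop, so let's see what else could give us that pattern.

Incomplete labelling and free radical should be dealt with by full labelling and size exclusion. Random collisions are unlikely to matter much at 150 micromolar, and ratios near 1 elsewhere argue against general broadening or a concentration mismatch, though weak specific association remains possible.

Can we assume the samples differ only by an unpaired electron? ATSL replaces the nitroxide oxygen with an acetyl-bearing group, right where a carrier protein holds its cargo. Type I carriers generally sequester cargo weakly, but the two labels could still make different surface contacts. That could change exchange broadening or move peaks enough for nearest-peak assignment to mislead us, precisely in the region of interest. Nothing stated excludes this, whereas reducing the MTSL sample would give us a closer chemical match.

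Even with a perfect reference, could we extract distances? The arm moves, and relaxation is weighted by the inverse sixth power of distance, so a rare close visit can resemble sustained residence farther away. Height ratios also depend on linewidths and correlation times. We could infer approaches within roughly 20 Å for attenuated residues, but neither single distances nor occupancies, and only for the arm carrying this artificial cargo.

So we should treat the ratios as a provisional proximity map. Next we should reduce the MTSL sample with pH-matched ascorbate, which normally spares the disulfide, repeat the HSQC after complete reduction, and recalculate against that spectrum. Our one precaution is to overlay it with the ATSL spectrum and verify assignments wherever peaks differ. We can be fairly confident that attenuation around the serine will hold, but less sure of the helix and loop until their peaks recover on reduction.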